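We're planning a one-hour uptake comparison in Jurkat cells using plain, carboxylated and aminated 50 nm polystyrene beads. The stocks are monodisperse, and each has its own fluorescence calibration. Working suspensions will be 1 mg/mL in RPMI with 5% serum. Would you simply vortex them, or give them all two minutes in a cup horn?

Unequal brightness is the usual objection, but your separate calibrations cover that. I'd look instead at putting different materials through one fixed routine, because the one least suited to it gets misrepresented. In cell fusion assays, a shortened receptor repaired with a peptide can look feeble on the intact receptor's timetable, probably because it needs longer to engage.

Your fixed routine would be the cup horn. If one surface clumps there, you'll be comparing clusters with single beads and calling the difference chemistry.

That is what happens to aminated beads in this medium, although the reason isn't known and the other two tolerate sonication. So begin with vortexing, right before dosing. The aminated beads lose almost all their zeta potential but initially remain mostly single. Run both treatments once through light scattering, with a medium blank, then confirm that vortexing reproducibly gives each type a main peak near the bead size and a polydispersity index of roughly 0.2 or less.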